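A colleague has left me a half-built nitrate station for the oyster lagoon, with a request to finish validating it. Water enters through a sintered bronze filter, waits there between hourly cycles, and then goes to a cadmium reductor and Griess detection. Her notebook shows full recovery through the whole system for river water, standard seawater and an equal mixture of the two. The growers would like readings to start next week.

Bronze is mostly copper, and her recoveries cannot clear it. Real lagoon water carries thiols that, with chloride, apparently keep dissolved copper as Cu(I). This would consume the diazonium intermediate before colour develops, and I could lose half the reading or more. Blending river water with standard seawater can miss the effect entirely.

I'll substitute polyethersulfone in a plastic holder. To judge the bronze, I'll hold fresh lagoon water of several salinities in each assembly for an hour, then calculate 100 × (bronze/plastic − 1). A negative percentage beyond replicate variation rules it out.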